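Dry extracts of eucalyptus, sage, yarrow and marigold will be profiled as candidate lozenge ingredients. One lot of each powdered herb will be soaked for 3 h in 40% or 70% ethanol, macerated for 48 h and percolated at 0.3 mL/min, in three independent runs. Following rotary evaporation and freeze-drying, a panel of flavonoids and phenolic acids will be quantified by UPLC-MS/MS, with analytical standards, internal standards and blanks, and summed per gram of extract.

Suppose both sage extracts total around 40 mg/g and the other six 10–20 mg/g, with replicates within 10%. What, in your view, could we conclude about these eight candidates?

Let's start with the gap: sage is two to four times higher, while runs agree within 10%. A systematic error could repeat just as neatly, so we need to ask what differs besides phenolic content.

First, each herb brings a different matrix into the ion source, and none matches a clean standard solution. Suppression will cancel only as far as our internal standards track the analytes. To erase even the smallest gap, however, we would need a twofold residual bias across the compounds dominating the sum. With chromatographic separation, compound-specific calibration and internal standards, errors of roughly tens of percent are more plausible. Those could reorder the lower six but are unlikely to displace sage. Spike recovery or a dilution series would confirm this.

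Second, our panel need not cover each plant equally. Rosmarinic acid could account for much of the sage total, while eucalyptus ellagitannins or some marigold flavonol glycosides may go uncounted. That could be enough to change a ranking of total phenolics, but it leaves our comparison of the named compounds intact.

Third, our denominator is dry extract. A herb that releases more sugars dilutes its phenolics, so these values do not tell us recovery per gram of herb. For an ingredient weighed into a lozenge, though, extract mass is the relevant basis, and a few percent of residual moisture cannot explain a twofold difference.

We can conclude that, for these lots and this process, the two sage extracts are reproducibly the richest in the measured flavonoids and phenolic acids, and are reasonable leads on that criterion. The totals give us no reason to prefer 40% or 70% ethanol for sage, and small differences among the other six deserve little weight. We would take both sage extracts forward to activity, taste, stability and thujone testing, and check further lots, since composition alone does not establish which makes the best lozenge.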